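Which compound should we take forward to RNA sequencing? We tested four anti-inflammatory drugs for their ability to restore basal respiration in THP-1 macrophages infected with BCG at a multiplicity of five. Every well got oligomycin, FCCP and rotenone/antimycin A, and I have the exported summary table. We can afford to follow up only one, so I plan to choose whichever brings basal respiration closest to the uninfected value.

**Best answer:** Hold off on ranking them until you have opened the raw traces. At that bacterial load, oxygen consumption can climb after FCCP and the final inhibitors, probably through an oxidative burst. Your table subtracts this reading as background, which understates basal respiration and turns it negative wherever the endpoint exceeds baseline. A drug that merely dampens the climb could therefore appear to rescue mitochondria. Positive values don't rule this out.

Rerun each drug and both the infected and uninfected controls with about six wells on your existing program and six matched wells receiving vehicle in place of FCCP. Keep the plate and schedule the same, and check that the pairs agree before that injection.

For each treatment, average the normalized rotenone/antimycin A minima from its own FCCP-free wells. Subtract this from its last baseline rate, and rank the drugs on the result. Don't zero or drop negative entries as a shortcut.

Support for this correction is still narrow, so compare the paired endpoints. If they agree throughout, your original calculation was adequate.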